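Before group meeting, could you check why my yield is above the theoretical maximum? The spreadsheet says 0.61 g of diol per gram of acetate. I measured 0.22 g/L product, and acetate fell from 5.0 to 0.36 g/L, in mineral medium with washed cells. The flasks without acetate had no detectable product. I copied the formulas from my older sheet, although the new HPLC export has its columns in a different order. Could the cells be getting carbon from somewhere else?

Your spreadsheet is almost certainly dividing by the acetate remaining, because 0.22 divided by 0.36 is 0.61. The cells consumed 5.0 minus 0.36, or 4.64 g/L, so the yield is 0.22 divided by 4.64, which is 0.047 g/g. That is well below the theoretical maximum, and with washed cells, mineral medium and a blank control, there's no reason to suspect another carbon source.

The changed column order is the likely culprit. Click on the yield cell and make its denominator initial minus final acetate. Then check the other copied formulas and any linked plots before the meeting, since they may point to the wrong columns too. Looking up columns by header name will stop it happening with the next export.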